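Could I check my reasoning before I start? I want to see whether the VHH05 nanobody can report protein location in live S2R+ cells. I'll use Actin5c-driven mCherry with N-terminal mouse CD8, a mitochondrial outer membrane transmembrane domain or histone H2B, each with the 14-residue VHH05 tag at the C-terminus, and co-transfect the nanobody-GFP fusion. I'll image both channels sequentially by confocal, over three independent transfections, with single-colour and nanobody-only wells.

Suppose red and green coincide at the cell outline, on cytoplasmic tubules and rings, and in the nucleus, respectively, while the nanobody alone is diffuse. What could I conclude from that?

Following a newly made nanobody-GFP, I see it fold in the cytosol and diffuse until it meets a tag. Can it reach all three? CD8 leaves its C-terminal mCherry and tag on the cytoplasmic side, the outer membrane anchor displays them to the cytosol, and the roughly 40 kDa nanobody fusion can enter nuclear pores to find H2B. The cells are alive, so I am watching binding without any fixation step to rearrange it.

Could the tag misdirect its carrier? It would have to override a signal peptide and membrane span, a mitochondrial anchor or a histone's import and chromatin binding. That is unlikely for 14 residues at the far end of mCherry, and the outline, tubules and rings, and nucleus are the expected destinations. Even a misplaced protein would be correctly reported if green followed red.

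Could the overlap arise without binding? Sequential imaging and single-colour wells address bleed-through, and an otherwise diffuse nanobody would hardly adopt three different patterns by itself.

I would conclude that VHH05 nanobody-GFP works inside live S2R+ cells and reports the location of tagged proteins at the plasma membrane, on mitochondria and in the nucleus. This applies to well-expressed proteins with accessible tags, since scarce targets could be obscured by unbound nanobody.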